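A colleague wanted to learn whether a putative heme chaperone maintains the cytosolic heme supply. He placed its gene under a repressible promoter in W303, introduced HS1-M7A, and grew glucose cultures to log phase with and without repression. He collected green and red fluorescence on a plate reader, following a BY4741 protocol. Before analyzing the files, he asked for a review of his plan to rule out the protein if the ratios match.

Matching ratios would not rule it out, because this sensor was probably almost empty from the start. The protocol's 20-50% baseline arises from BY4741's faulty HAP1. W303 carries a working copy and maintains much lower free heme while remaining heme-sufficient. He should repeat the repression with HS1, whose occupancy of roughly 70% leaves space for a decline. As that figure is not firmly established, he should first measure both sensors in unrepressed cells, scale them between heme-depleted and permeabilized, hemin-saturated controls, and check that the available drop comfortably exceeds replicate variation.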